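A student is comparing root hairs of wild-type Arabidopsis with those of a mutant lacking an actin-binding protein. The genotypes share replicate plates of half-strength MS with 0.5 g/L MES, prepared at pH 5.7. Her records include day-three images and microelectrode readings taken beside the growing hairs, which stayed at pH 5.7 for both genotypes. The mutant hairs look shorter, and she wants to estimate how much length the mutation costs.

Most people would first subtract the wild-type mean from the mutant mean, and here that is correct. The reason follows from what determines a measured length.

Write the mean hair length of a seedling as L = B + G + A(pH) + P + e. Here B is the wild-type baseline, G is the effect of the mutation, A is the effect of local acidity, P is the effect of the plate, and e is variation among seedlings.

Subtracting genotypes within a plate removes B and P. The expected difference is therefore G + A(pH beside mutant) − A(pH beside wild type).

The acidity terms matter when one genotype has activated proton pumps. Such roots acidify weakly buffered agar and shorten their own hairs, which can reverse the sign of the difference and calls for parallel plates with 10 mM MES. In this case, the pH beside both genotypes stayed at 5.7. The two terms cancel, leaving G, and the standard plates are sufficient.

The analysis follows in five steps.

1. Trace mature hairs in equivalent root regions with the genotype labels hidden, aiming for several hundred per genotype.
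2. Average the hairs within each seedling, since they share that seedling's value of e.
3. Average the seedlings of each genotype within each plate, and calculate d as the mutant mean minus the wild-type mean.
4. Average d across the n plates to estimate G. Its standard error is s/√n, where s is the standard deviation of the plate differences.
5. Report the 95% confidence interval as mean d ± t × s/√n, using the two-sided critical t value for n − 1 degrees of freedom.

An interval wholly below zero supports the ordinary reading that the mutant makes shorter hairs under these conditions. Because length equals average growth rate multiplied by duration, finding which of those changed would require following individual hairs until they stop.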